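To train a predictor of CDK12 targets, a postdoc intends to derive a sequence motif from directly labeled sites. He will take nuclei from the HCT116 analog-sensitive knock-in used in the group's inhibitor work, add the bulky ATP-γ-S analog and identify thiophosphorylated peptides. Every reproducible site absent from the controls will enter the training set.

This training set will omit real substrates. The knock-in inhibits well but labels nuclei weakly, missing even RNA polymerase II's C-terminal domain. He should express more analog-sensitive CDK12 in it, which restores that target and gives about four times the candidates, and confirm expression and cyclin K binding. Because added sites could be off-target and distort the motif, he should check them by inhibitor phosphoproteomics without overexpression, including THZ531 to cover CDK13 compensation. He should then test key sites with purified kinase and train on the supported set.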